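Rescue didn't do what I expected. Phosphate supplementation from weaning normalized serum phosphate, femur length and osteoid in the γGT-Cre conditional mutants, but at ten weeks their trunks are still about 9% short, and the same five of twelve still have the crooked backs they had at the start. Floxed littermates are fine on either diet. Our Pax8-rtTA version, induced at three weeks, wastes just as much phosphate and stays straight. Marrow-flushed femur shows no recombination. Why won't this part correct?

My best bet is that the spine has a developmental defect independent of phosphate wasting, because γGT-Cre can recombine in the spine while long bone tests negative. Vertebrae and discs come from somites and notochord, whereas limb bones come from lateral plate mesoderm, and even brief embryonic Cre activity leaves a permanent deletion.

I'd consider three causes, in this order.

1. Cre is active in spinal precursors. Patchy deletion could explain why only five of twelve are crooked. Run the recombination PCR on vertebrae, discs, spinal cord and paraspinal muscle, with kidney and femur alongside and ear to screen for germline deletion. Which spinal cells recombine is uncertain, and deletion may be harmless if they never use your gene. So cross to Ai14, examine embryos at about E12.5 and newborns, and check whether the labeled cells express it. If confirmed, you need another driver for the skeletal work.

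2. Phosphate deficiency before weaning caused permanent deformity. Your Pax8 mice don't exclude this, because they differ in timing as well as driver, although full recovery of the femur argues against it. Measure phosphate at one and two weeks, and induce the Pax8 line earlier through the mother, with doxycycline-treated controls. If that reproduces the curves, start supplementation earlier.

3. The transgene itself is responsible, through its insertion site or Cre toxicity. Floxed littermates can't test this, so radiograph Cre-positive mice without floxed alleles, and change driver if they are affected.

The quickest first step is to radiograph or microCT all twelve, including the straight ones, counting vertebrae and ribs and measuring vertebral heights. Look for curly or kinked tails too, and score them from birth in new litters. Hemivertebrae, fusions or misjoined ribs indicate an embryonic patterning defect, while normally segmented but wedged vertebrae could reflect either abnormal development or later damage. Alcian blue and alizarin red preparations of newborns should settle the timing, since malformations at birth arise while the placenta is still managing phosphate.

Keep the spines from this cohort, freezing a piece for DNA before fixing the rest. I wouldn't increase the phosphate, as your rescue worked for the limbs and osteoid and supports a renal cause for those changes. Report them separately from spinal and whole-body values. Use the Pax8 line for kidney-specific conclusions, and don't attribute the short trunk to renal wasting yet.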